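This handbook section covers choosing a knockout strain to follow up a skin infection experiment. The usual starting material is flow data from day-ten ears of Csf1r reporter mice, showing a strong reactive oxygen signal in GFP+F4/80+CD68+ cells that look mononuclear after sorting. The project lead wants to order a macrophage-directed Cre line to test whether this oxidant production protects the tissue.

1. Before ordering, repeat the assay with Ly6C and Ly6G (clone 1A8). Late-arriving Ly6G+ cells, probably not monocyte-derived, can meet all these macrophage criteria.
2. Compare oxidant signals in Ly6C+Ly6G+ and Ly6C+Ly6G− CD11b+ singlets, because pooling can credit the wrong producer.
3. Examine the producers in separate CX3CR1 reporter mice, since lack of expression weighs against monocyte origin.
4. Choose a driver verified to delete in those producers, or months of breeding may target the wrong cells.
5. Repeat this check for each model, because evidence beyond one viral infection is limited.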